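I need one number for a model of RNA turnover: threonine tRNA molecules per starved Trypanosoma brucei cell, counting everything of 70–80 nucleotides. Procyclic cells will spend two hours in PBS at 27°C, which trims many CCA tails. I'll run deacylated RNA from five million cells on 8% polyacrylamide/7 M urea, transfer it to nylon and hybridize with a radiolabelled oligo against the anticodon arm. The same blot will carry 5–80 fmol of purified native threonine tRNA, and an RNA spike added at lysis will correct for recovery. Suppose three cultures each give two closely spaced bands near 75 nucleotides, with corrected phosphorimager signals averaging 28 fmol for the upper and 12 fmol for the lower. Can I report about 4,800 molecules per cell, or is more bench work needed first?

Let's start with the conversion. The two bands total 40 fmol, or about 2.4 × 10¹⁰ molecules, and dividing by five million cells gives about 4,800 per cell. Both signals lie within the 5 to 80 fmol standards, and the spike has already accounted for recovery.

Should we add the bands together? We have deacylated the RNA, so charged and uncharged forms are an unlikely explanation for the doublet. Intact and trimmed tails fit well, although the blot doesn't prove that assignment. We would need proof if we wanted the number of molecules able to accept threonine, but our definition includes everything from 70 to 80 nucleotides, and both bands qualify.

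Next we ask whether a molecule from a starved cell gives the same signal as one in the standard. Trimming would matter for a method that needs an intact 3′ end, such as adapter ligation, but our probe binds the anticodon arm, well away from the missing bases. Losing a few nucleotides should also make little difference to transfer or retention on nylon. Modified bases can weaken hybridization, which would make an unmodified transcript a doubtful standard, but ours is native tRNA. Starvation could conceivably alter those modifications, yet nothing here points to it, and much of the pool after two hours should predate the treatment.

Could we be counting something else? Anticodon-cleaved halves would run far below these bands and fall outside our definition. A related tRNA could cross-hybridize, but a doublet of the expected size, under conditions known to trim tails, gives us no reason to suspect one. As with any northern, the number refers to the threonine tRNA that the probe and standard represent.

We can be reasonably confident in this measurement without more bench work. Report about 4,800 molecules per starved cell, as the sum of both bands, with the spread across the three cultures.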